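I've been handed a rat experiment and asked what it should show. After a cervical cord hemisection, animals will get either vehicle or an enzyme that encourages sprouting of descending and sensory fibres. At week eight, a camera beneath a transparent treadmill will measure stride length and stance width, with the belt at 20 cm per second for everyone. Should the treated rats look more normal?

Most people would worry that stride varies with walking speed, but the fixed belt takes care of that.

I'm less comfortable that one treatment acts on two systems, both of which shape the readout. If the side effect pushes a score toward failure, the group carrying it looks deficient in a quality it may have plenty of. I think of legume gels that squash easily, probably because they contain bubbles, and get written off as poorly bonded.

Descending sprouts might improve motor control, while sensory sprouts might increase pain. With cord compression in mice, a stronger but more sensitive group can show shorter strides and a wider stance, probably from guarding. Whether that carries over to this lesion and a treadmill is unknown. Still, my treated rats could look unchanged or worse despite real recovery, so I won't promise more normal steps.

I'll add shams, and test filament withdrawal and tail flick alongside gait, before surgery and every other week. Motor capacity will be judged at week eight by swimming, where paws carry little weight, and by rotarod. All rod training waits until then, because it might be rehabilitation in itself. If guarding is responsible, the worse walkers should be more sensitive yet perform better. If they also swim slowly and fall early, I'll favour a true motor deficit.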